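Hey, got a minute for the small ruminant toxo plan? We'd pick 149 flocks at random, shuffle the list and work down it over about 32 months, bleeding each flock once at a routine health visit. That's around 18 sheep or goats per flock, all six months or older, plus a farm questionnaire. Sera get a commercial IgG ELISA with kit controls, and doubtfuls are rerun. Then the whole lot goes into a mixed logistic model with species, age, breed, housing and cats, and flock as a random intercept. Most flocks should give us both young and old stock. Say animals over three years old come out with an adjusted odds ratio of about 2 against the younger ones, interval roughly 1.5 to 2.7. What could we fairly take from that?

You could fairly say that animals over three have about twice the odds of being seropositive as younger ones, allowing for flock, species, breed, housing and cats. The interval makes that a clear association, and it's what you'd expect if stock keep meeting oocysts in pasture, feed and water and then stay antibody positive for years. Starting at six months also means maternal antibody should be essentially gone.

I did wonder about pooling 32 months of samples, since exposure could be higher in one year than another. But to manufacture an age effect, the older animals would have to be bled mainly in the high years and the younger ones in the low years. Your shuffled list leaves no systematic link between a flock's age structure and its visit date. Better still, most flocks supply both age groups on the same day, so much of the comparison is between animals sharing a farm and a date, and the flock intercept absorbs a generally high or low year. I'd be comfortable pooling them.

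When you write it up, keep the word "odds". For illustration, if 15% of the younger animals in a flock were positive, doubling the odds would put the older ones at about 26%. I'd say that older age was associated with seropositivity (adjusted odds ratio 2.0, interval 1.5 to 2.7), consistent with cumulative exposure after birth.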